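## A tag can falsely confirm a suppressor

In a high-copy suppressor screen in budding yeast, changing a protein's C-terminus can turn a gene that does not suppress into one that does. A library insert that cuts off a gene's 3′ end can add a vector-encoded tail, and an unrelated epitope tag can have the same effect. About ten foreign residues can make the difference between clear rescue and none on a spot assay. A tagged subclone then seems to confirm dosage suppression although the wild-type gene fails.

Validate hits with the full-length, untagged gene. The tail might disturb the protein's regulation or simply change how much accumulates, but this control works either way.

## Check the hit

If your evidence rests on a truncated or tagged gene, clone the full-length, untagged gene with its native promoter and 3′ UTR into the same vector. Spot it beside empty vector, the library plasmid and any tagged version on the same plates, and take comparable rescue as support for ordinary dosage suppression.

Also sequence both insert–vector junctions. Translate any reading frame that enters the vector to its first stop, and record the residues lost and gained. A truncation only flags a risk, since the intact gene can suppress just as well as its slightly truncated library clone.

## If the untagged gene fails

Keep the candidate. On their own, the library plasmid and your subclone are not a like-for-like comparison, because their insert boundaries and 3′ UTRs also differ and could be responsible. Rebuild the exact library variant from the wild-type clone, and make a full-length version with an unrelated tail, keeping the promoter and 3′ UTR constant. If both rescue, altering the terminus causes suppression. Compare tailed and untagged protein levels before claiming altered function.

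For an enzyme, a workable test of whether rescue needs catalysis is to put known inactivating substitutions into a suppressing construct and the library plasmid. Confirm that the mutant proteins still accumulate before interpreting lost rescue.

## How far it holds

The effect is established for the kinase Sgv1, with a vector-derived or Myc tail, in histone H3K36R yeast on caffeine. Check before trusting a tagged construct with other genes, tags or organisms. Other hits do suppress as intact, untagged genes, and the junction concern does not apply to a gene lying wholly within the insert.

By default, translate across the junctions, test the full-length, untagged gene, and report the exact allele that suppresses.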